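Rabeprazole-type probes are used to identify which protein in a complex carries a reactive zinc site. Their attachment is an exchangeable bond, however, and sulfur groups on another subunit can take the probe away. By the time the sample is analyzed, the real target looks faint and its partner looks labeled.

Stem PCR is used to identify citrus grafts susceptible to greening disease. On infected rootstocks, even apparently resistant shoots can test positive, probably because bacteria are carried up into them and remain detectable after death. Both methods can mistake the place where a signal ended up for the place where something happened.

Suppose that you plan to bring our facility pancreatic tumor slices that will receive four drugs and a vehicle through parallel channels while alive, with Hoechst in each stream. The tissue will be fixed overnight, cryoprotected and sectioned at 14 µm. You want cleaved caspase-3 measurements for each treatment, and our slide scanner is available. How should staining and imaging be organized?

Your treatment map rests on a tracer that is not permanently attached. Given an opportunity to relocate, such a tracer marks places outside its original range. Nuclei between your channels could become positive secondhand, like the partner protein or the grafted stem. Lanes would then widen or merge, and responses could be credited to the wrong drug.

With Hoechst, the opportunity is wetting. A pattern that survives fixation and cutting can spread to all nuclei in buffer, probably through residual dye. Protein chemists can block their transfer chemically, but here you should record the map beforehand.

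Cut perpendicular to the lanes, warm slides in a closed container with desiccant, and air-dry them away from light. Scan whole sections with no buffer, mountant or coverslip, and confirm that the lanes show. Then immunostain and rescan. Register by edges and holes, never by caspase signal, and measure equal strips centered on the lanes in the dry scan.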